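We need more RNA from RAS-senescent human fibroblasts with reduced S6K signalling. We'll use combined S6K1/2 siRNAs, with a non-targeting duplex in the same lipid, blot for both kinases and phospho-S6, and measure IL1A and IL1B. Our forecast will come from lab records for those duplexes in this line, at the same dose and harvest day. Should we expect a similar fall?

Transfection itself can disturb inflammatory genes, but your matched control accounts for that. Carrying an effect size between experiments is the other thing to examine, because it becomes unreliable when the intervention changes and a shared marker is trusted to bridge the gap.

That happens when people move from S6K knockdown to LY2584702. Depleting either kinase lowers cytokines without much affecting phospho-S6, yet the drug suppresses phospho-S6 and leaves IL1A and IL1B only slightly reduced, for reasons still unsettled.

Your plan contains no such change. You are predicting a knockdown from the same knockdown under the same conditions. Expect a similar fall, within normal variation between inductions, and use your usual replication.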